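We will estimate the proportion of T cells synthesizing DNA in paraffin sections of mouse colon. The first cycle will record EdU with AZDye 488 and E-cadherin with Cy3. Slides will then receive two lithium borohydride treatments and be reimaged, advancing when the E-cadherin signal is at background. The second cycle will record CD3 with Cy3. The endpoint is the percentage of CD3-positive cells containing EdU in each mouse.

EdU clicked with AZDye 488 outlasts two borohydride treatments in mouse intestinal paraffin sections, and can imitate co-expression when a later marker is also green. Here CD3 is read in Cy3, which is reusable after bleaching, and green holds only EdU throughout. The remaining EdU fluorescence therefore does not enter the CD3 measurement, and the staining order stands. We will register the cycles, segment cells, and set the CD3 threshold from negative controls in the ordinary way. For each mouse, we will divide double-positive cells by all CD3-positive cells and report the percentage.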